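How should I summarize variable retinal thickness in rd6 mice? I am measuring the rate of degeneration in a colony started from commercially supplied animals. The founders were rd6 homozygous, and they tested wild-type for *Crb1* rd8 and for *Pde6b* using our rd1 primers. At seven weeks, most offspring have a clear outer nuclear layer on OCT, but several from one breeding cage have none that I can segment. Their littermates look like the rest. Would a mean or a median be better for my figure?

Your "wild-type" *Pde6b* result came from rd1 primers, which examine exon 7 and miss rd10 in exon 13. Commercial rd6 stock can carry rd10, and homozygotes lose the outer nuclear layer by six weeks. Carrier parents would explain that cage, and neither a mean nor a median fixes mixed genotypes. Only genotyping can confirm this, so Sanger sequence exon 13 for c.1678C>T in every founder and the imaged offspring. Rebuild from noncarriers and measure your rate in them. Scan new litters at four and six weeks, since severe thinning in a subset can expose other untested mutations.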